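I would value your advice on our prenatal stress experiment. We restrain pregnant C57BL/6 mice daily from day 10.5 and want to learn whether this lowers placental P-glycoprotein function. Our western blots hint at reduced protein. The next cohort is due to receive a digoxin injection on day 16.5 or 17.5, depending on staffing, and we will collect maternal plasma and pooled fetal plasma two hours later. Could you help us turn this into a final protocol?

Replace digoxin with paclitaxel, because no other refinement will rescue a probe that hardly responds. Even total loss of placental P-gp raises the fetal-to-maternal digoxin ratio by less than about half. The likely explanation is that the transporter lies at the interface of two syncytial layers, whose gap junctions offer a shortcut to narrow compounds with low membrane permeability. Paclitaxel appears too broad for those channels and readily enters membranes, where P-gp can catch it. Digoxin's sensitivity in cells or brain is no reassurance here.

The rest of the protocol follows from that choice.

1. Collect every litter on day 17.5. Paclitaxel's response to knockout grows from around threefold at day 15.5 to around sevenfold by then, and fetal albumin also rises sharply.

2. Size the groups using fold change = R/[1 + a(R − 1)], where R is that knockout response and a is the proportion of activity retained. If stress halves activity, plan for roughly a 75% increase.

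3. Swap the injection for a subcutaneous pump, starting with 3 µg/h for 48 hours, and establish that levels are steady. An early sample after one dose mostly reports speed of transfer.

4. Keep sampling fetal plasma, and validate the assay to 0.2 ng/mL. Expect only about a fiftieth of the maternal concentration.

5. Determine unbound fractions (fu) by equilibrium dialysis, separately for stressed and control animals. Report (fetal concentration × fetal fu)/(maternal concentration × maternal fu). Otherwise, a stress-related shift in plasma proteins could pass for altered transport.

6. Run both conditions with an inhibitor or in knockouts if you can, and measure labyrinth MDR1A and MDR1B. A difference caused by P-gp should shrink when it is disabled. A low unbound ratio alone is not proof, since other transporters may contribute.

The shortcut remains an inference, so let those controls confirm your probe's sensitivity. Neither it nor these magnitudes should be applied to human pregnancy.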